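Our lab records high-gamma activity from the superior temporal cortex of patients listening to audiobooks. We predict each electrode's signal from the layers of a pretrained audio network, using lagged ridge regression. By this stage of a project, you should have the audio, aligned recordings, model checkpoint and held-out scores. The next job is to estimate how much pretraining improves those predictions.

1. **Create the control from the architecture's configuration, with default initialization.** This choice matters most. Default matrices are usually small and full rank, so most input information survives. Shuffling the checkpoint can destroy that information and inflate the apparent value of pretraining.

2. **Load no trained weights or normalization statistics, keep fixed preprocessing identical, and run several seeds.** Stored statistics are products of training, altered preprocessing confounds the comparison, and one seed may be unrepresentative.

3. **Regress the recordings on exactly what enters the network.** Use the same regression and lags, so that the score shows what the input already offers.

4. **Fit a strong spectrogram baseline.** Choose on validation data, including a cochleagram and a log-mel spectrogram among the candidates. Uncompressed amplitudes are too easy to beat.

5. **Confirm that early untrained layers roughly match step 3.** If they fall well below it, suspect the control and look for saturated or silent units before continuing. They need not match step 4, since a network fed waveforms or a poorer spectrogram starts at a disadvantage.

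6. **Report trained minus re-initialized, with the spectrogram baseline beside it.** This is the improvement over an untrained network. Expect it to be much smaller for spectrogram input than for waveform input, where training probably also supplies the frequency analysis.

7. **Split any existing shuffled result.** Use trained − shuffled = (trained − re-initialized) + (re-initialized − shuffled). The first term is the training benefit, and the second reflects the choice of control. If the controls agree, your conclusion stands either way. Shuffling still tests whether the trained weight distribution alone is sufficient.

8. **Measure that second term on your own recordings before calling it large.** Support comes from monkey spiking, with little direct comparison of the controls. The penalty depends on stimuli and may vary with activation functions and normalization. Saturation is only its proposed cause.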